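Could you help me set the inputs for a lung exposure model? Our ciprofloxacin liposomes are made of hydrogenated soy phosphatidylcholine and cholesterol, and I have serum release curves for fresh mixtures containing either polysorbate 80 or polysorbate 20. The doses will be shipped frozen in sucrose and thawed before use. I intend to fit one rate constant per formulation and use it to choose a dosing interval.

Measure thawed material before fitting anything. Expect polysorbate 80 to agglomerate the lipid despite sucrose, so test-freeze polysorbate 20 or Brij 30, alongside unfrozen and surfactant-free frozen controls.

Give the model two inputs. The immediate dose comes from R0, the percentage free after thawing. Fit the slow phase to 100 × (Rt − R0)/(100 − R0), where Rt is the percentage free at time t. These surfactants mainly enlarge the immediate dose, while freezing crystallizes the remainder and roughly halves its release rate. That estimate rests on limited in vitro evidence, so use your own measurements.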